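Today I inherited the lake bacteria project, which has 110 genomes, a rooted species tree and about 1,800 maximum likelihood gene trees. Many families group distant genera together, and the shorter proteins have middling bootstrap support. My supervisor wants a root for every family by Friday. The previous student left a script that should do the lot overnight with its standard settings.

An overnight run could leave me with many roots wrongly placed beside one or two leaves. The script uses duplication-transfer-loss parsimony, and those mixed genera suggest heavy transfer, which pushes its roots tipward. My shaky topologies will add further error.

I'll therefore begin with minimal ancestor deviation (MAD), which is little affected by either problem. It picks the root minimizing the root mean square of 2d(a,i)/d(i,j) − 1 across leaf pairs, where a is the common ancestor of i and j, and d is path length.

Next I'll reconcile those rooted trees with the species tree and divide transfers by leaves. Only families at or below about 0.05 get rerooted by parsimony, since my trees aren't clean enough to stretch that to 0.1. For those I'll use loss 1, duplication 2 and transfer 5. Cheap transfers feel natural for bacteria, but they give worse roots.

MAD can suffer from uneven evolutionary rates, so I'll check that widespread families split about as evenly at the root as the species tree does. That is only indirect reassurance, and assumes few transfers cross the deepest split.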